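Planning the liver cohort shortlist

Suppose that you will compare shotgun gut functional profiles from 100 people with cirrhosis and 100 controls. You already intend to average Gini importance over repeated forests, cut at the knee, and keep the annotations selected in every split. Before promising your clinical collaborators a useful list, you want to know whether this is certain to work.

No, although it is the right starting choice. In gut cohorts of this size, Gini preserves more unanimous features than SHAP with comparable accuracy. However, experience is mixed across labs, so confirm the benefit locally. In cirrhosis functional profiles, even Gini can prune down to a handful of annotations with no loss of AUC.

1. Set up ten 80/20 splits with 20 forests per training set. The splits reveal dependence on who was sampled, and the repeats smooth out chance differences between forests.
2. Average Gini within each split, sort downward and retain everything above the knee. This discards the long tail of low scores.
3. Obtain SHAP from those same forests, and count unanimous annotations under both metrics, at their own knees and at an identical list size. AUC alone cannot show which preserves more.
4. Inspect the annotations that only Gini retains. It favors features with many distinct values, and they should have more to recommend them than that.
5. Refit and cut for a maximum of five rounds, saving all lists and median AUCs. Sizes barely move after the second round, but you may need to go back.
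6. Select the round with the highest median AUC and compare it with the unpruned model, to see what pruning gained. Report annotations present in ten splits, at least eight and at least one, so that collaborators can judge consistency.
7. If the list is tiny, model only the annotations lost since round one. A high held-out AUC means that useful signal was discarded, and an earlier round's list is the first remedy to try. Easily separated classes might explain such heavy pruning, but that is unproven.

Promise your collaborators candidates for validation, without specifying a number, and proceed with Gini unless steps 3 and 4 count against it.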